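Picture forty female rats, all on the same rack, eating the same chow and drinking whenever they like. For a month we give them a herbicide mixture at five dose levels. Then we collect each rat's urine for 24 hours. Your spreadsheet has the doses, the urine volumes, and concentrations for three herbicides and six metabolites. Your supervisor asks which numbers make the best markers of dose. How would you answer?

Many of you want to multiply concentration by volume, because surely that removes dilution. Be prepared for most of your correlations to get weaker. Even the polar metabolites, your best hope, may gain only a few hundredths in R², and some may slip.

Why? You probably dealt with much of the dilution when you housed the rats alike and collected all day. They still absorb and metabolise differently, and assay recovery still varies. Multiplication fixes none of that, and now every lost drop enters your result.

So start from concentration and test the alternative, one analyte at a time. Ask first whether volume changes with dose, because that would move the signal. Then subtract group means from log concentration and log volume, and regress the concentration residuals on the volume residuals. You need a slope below minus one half to reduce log-scale scatter. Finally, fit both measures against dose, bootstrap rats within groups, and switch only for a persuasive R² gain.

Do run that check, because the evidence is thin, and it doesn't cover spot samples or impaired kidneys. For mass balance, you need amounts anyway.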